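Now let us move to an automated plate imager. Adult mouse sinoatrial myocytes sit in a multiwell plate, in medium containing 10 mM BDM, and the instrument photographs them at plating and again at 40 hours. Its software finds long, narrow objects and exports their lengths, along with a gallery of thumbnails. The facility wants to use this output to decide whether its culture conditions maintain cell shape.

That shape filter discards the evidence. BDM allows shortening and rounding much as unsupplemented medium does, and the software finds the few cells that escape. Make it count every cell in random fields, then report percentage elongated, midline length and cell number. To hold both length and spindle percentage, supply 20 µM (S)-nitro-blebbistatin. With about 6.5 µM ordinary blebbistatin, length holds but spindles decline slightly. Reports from different labs conflict, so test all three beside drug-free wells from the same isolation.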